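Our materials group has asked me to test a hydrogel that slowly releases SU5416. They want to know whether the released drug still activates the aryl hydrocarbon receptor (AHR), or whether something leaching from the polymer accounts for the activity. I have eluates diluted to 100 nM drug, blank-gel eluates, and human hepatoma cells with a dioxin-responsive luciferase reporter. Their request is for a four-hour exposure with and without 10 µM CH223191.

My worry is that they will blame the polymer if the signal survives. Yet even fresh SU5416 should keep most of its activity under these conditions. It works through AHR, but CH223191 is selective about which ligands it blocks, and a hundred-to-one ratio does not overcome that here. I will tell them beforehand to expect similar bars.

The basis for this is small and reports from different labs conflict, so I need my own calibration. Once I have checked the timing, I will run antagonist dilutions against fresh drug, eluate and 1 nM of the dioxin TCDD. I will also dilute the drug to below its EC50, with and without 10 µM antagonist. My readout will be (combination − antagonist alone) / (agonist alone − vehicle), with confidence intervals. If TCDD stays bright too, I have an assay problem.

To answer their real question, I will compare AHR-deficient and receptor-restored cells. Activity that needs the receptor, matches fresh SU5416 and is absent from the blank eluate would point to the released drug.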